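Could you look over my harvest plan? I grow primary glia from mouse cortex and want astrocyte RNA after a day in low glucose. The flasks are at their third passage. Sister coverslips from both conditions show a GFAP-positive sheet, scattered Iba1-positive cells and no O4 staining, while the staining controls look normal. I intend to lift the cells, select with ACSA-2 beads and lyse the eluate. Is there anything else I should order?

A hasty answer would add anti-O4 beads to your order, costing you cells and time for no gain. That extra depletion belongs to suspensions such as fresh forebrain from month-old mice, where O4-positive oligodendroglia can follow astrocytes through ACSA-2 selection and form roughly a third of the product. Your coverslips show that neither condition contains those cells.

Go ahead with your harvest. Block Fc receptors, label with ACSA-2 beads, wash the column and elute away from the magnet. Save a little for your usual purity check, including microglia, and lyse the remainder.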